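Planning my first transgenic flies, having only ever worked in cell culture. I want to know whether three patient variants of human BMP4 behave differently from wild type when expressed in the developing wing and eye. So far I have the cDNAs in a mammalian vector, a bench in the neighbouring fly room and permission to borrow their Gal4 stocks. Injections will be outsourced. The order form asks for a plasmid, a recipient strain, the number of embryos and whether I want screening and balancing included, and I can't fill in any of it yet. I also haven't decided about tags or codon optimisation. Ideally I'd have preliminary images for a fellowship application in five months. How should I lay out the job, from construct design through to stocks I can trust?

Put all four cDNAs into pUASTattB and integrate them at one landing site, so differences reflect the variants. Five months is feasible if you clone promptly.

- In weeks 1 to 3, clone the full prepro coding sequences with identical fly Kozak contexts and sequence the whole plasmids. Skip codon optimisation and tags, since tags can disturb processing and BMP4 antibodies exist.
- On the form, request attP2 with germline phiC31 integrase, 250 embryos per construct, and both screening and balancing. Allow 10 to 12 weeks.
- Meanwhile, practise collecting virgins and mounting wings by crossing UAS-dpp, your positive control, to nubbin-Gal4 and GMR-Gal4.
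- On arrival, keep two independent lines per construct, confirm the landing site by PCR, resequence each variant and check that the integrase has been crossed out.
- In month four, cross to the drivers at 25°C and 18°C, since weaker expression can reveal differences that saturation hides. Include UAS-GFP at attP2, score sexes separately and blind, and stain wing discs for phospho-Mad.

Check protein levels before calling any variant inactive. Ask the service to report G0 survival early, because leaky ligand expression can kill injected animals. If larvae or pupae die heavily, add an FRT-flanked stop cassette to all four constructs or move them all to a gypsy-insulated UAS backbone rather than repeating the injection. Insulators can help with Wnts, whose toxicity varies between labs, but may not with BMP4, so check survival in one batch beside a harmless control.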